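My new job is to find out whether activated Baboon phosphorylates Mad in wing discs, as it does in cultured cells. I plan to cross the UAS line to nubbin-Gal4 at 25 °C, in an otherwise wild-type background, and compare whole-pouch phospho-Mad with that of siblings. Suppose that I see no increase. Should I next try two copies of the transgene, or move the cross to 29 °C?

Both options add more of one protein to cells where another is already using the same equipment. If that equipment is scarce, an intended stimulus becomes an obstruction. Pharmacologists meet this with the drug transporter OCT1: a second substrate, expected to hasten export of the first, can slow it, possibly by building up inside the cell and occupying the transporter's inner face.

My established user is Thickveins, which needs Punt to make the normal phospho-Mad gradient. Baboon binds Punt too. Its own action on Mad is known to be blocked in the pouch by dSmad2, its preferred substrate. Raising the dose could thus deepen a loss, and I might wrongly decide that Baboon cannot phosphorylate Mad in tissue.

I need two predictions, then. Direct output should be small, and endogenous signal should fall, probably because Baboon sequesters Punt. Together they put the pouch below normal.

My next cross will supply UAS-Punt alongside Baboon, with a Punt-only control, and I'll measure bright and dim regions separately. I expect the combination to give phospho-Mad throughout the expression domain, with no ectopic signal from Punt alone. That would fit titration, though Punt could simply be making Baboon more active. To uncover direct output, I'll separately knock down dSmad2 with and without Baboon, then check that any gain survives Thickveins knockdown.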